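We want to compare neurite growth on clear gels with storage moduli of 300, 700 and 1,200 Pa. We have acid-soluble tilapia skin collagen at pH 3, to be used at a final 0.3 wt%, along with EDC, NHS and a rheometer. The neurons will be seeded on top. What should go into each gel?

The recipe follows from what the rheometer senses. When this collagen is crosslinked without neutralizing buffer, fibril formation is suppressed, so the storage modulus G′ reflects chemical links. More EDC therefore raises G′ until it levels off, with no softening afterward.

To calculate a dose from a target, that rise must be regular. The customary NHS:EDC molar ratios of 0.5–1 lose linearity, so **fix the ratio at 0.1**. The network must also hold together, which rules out 10 mM EDC. The useful interval is 22–100 mM, covering roughly 150–1,500 Pa.

Treat that interval as two straight segments and solve for final EDC in mM:

- Below 780 Pa, use EDC ≈ 22 + (G′ − 145)/23.
- Above 780 Pa, use EDC ≈ 50 + (G′ − 780)/14.

Your targets need about 29, 46 and 80 mM EDC, with 2.9, 4.6 and 8.0 mM NHS. Mix cold at constant NaCl, set overnight at 25 °C, and wash thoroughly in PBS. The constants rest on one laboratory's collagen, so check 22, 50 and 100 mM gels at 37 °C after 24 hours.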